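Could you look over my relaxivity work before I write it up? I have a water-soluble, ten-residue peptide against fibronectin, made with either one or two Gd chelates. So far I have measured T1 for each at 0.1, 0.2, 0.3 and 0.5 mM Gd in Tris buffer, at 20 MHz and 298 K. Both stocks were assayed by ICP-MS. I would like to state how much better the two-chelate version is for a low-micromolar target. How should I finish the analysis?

Every T1 reading, paired with the blank, gives a relaxivity of its own: r1 = (1/T1 − 1/T1 of blank)/c, in seconds and mM Gd. A slope represents those values properly only when they agree.

Yours might not. Even soluble peptides can assemble and rotate more slowly as concentration increases, perhaps doubling r1 over two decades. Your fivefold range could appear linear yet exaggerate the dilute value. Support for this is indirect and comes from few probes, so check both of yours.

First, add samples at 0.02, 0.05, 1, 1.5 and 2.5 mM. Repeat the blank and the lowest two, where subtraction magnifies errors.

Next, chart each sample's r1 and error bar against log concentration. Keep your linear fit wherever the chart is flat. Where it rises, show the whole curve and quote the dilute plateau with its concentration range. If there is no plateau, present the lowest secure value as a probable upper limit.

Finally, divide twice the two-chelate probe's dilute r1 by the monomer's. Describe that as the per-molecule gain in buffer, since binding may change it.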